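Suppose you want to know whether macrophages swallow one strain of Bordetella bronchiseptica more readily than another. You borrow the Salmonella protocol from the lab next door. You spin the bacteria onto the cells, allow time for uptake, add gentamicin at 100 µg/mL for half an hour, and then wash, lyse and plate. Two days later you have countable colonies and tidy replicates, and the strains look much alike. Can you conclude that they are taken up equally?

A Bordetella specialist would stop you at that dose. With only half an hour, killing everything outside the cells can take about 1 mg/mL, ten times what you used. Why fuss over a few survivors? As little as 0.01% of your inoculum may be recovered from inside the cells, so even a 99.9% kill leaves ten outsiders for every insider. Washing misses those that stick, and their colonies make different strains look alike.

The evidence for that higher dose is narrow, so find your own. Put each strain's full inoculum in cell-free medium with 0.25, 0.5, 1 and 2 mg/mL for 30 minutes at 37 °C. Wash away the drug, plate everything, and take the lowest dose that repeatedly gives empty plates.

Next, leave out the spin. Forced contact speeds the damage done by cytotoxic strains, and a leaky macrophage lets gentamicin reach the bacteria you meant to count. Try 100 bacteria per cell for an hour, and check before lysis that lactate dehydrogenase release is no higher than in uninfected wells.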